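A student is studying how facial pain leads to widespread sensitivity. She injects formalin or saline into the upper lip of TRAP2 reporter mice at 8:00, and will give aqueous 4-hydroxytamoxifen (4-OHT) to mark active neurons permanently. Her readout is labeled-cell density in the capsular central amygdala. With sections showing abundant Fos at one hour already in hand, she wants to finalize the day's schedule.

Neurons become labeled when activity-induced CreER overlaps with 4-OHT. At delay t, approximately:

Saline(t) = B + H(t)

Formalin(t) = B + H(t) + P(t)

Here B is background, H reflects handling and puncture, and P reflects formalin. Subtraction estimates P but cannot identify its cells, so H itself must shrink. H remains appreciable at two hours and is small by five, whereas P persists. She should therefore dose at about 13:00, well after peak Fos.

Because this timing is provisional, she should test both delays, measuring B with 4-OHT alone, and choose the one where saline approaches B while formalin stays high.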